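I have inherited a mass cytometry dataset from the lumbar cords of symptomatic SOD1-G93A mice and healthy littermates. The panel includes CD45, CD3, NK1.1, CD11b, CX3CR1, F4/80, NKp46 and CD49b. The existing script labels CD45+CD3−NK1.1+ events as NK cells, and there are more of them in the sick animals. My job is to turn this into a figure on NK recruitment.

These data arise when metal-tagged antibodies bind their targets, whichever cells carry them. In this diseased cord, microglia and CD45-high F4/80+ myeloid cells can carry NK1.1. Microglia upregulate its gene, Klrb1c, so escaping autofluorescence won't protect me. The extra events need not even be lymphoid.

I'll first separate CD45-intermediate CX3CR1+ microglia and CD45-high cells bearing CX3CR1 or F4/80. Only the remaining CD3−NK1.1+NKp46+CD49b+ events will count as NK cells. Labs disagree about this tissue, so I'll also plot the script's original population on CD45 versus CX3CR1 to see what ours contains.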